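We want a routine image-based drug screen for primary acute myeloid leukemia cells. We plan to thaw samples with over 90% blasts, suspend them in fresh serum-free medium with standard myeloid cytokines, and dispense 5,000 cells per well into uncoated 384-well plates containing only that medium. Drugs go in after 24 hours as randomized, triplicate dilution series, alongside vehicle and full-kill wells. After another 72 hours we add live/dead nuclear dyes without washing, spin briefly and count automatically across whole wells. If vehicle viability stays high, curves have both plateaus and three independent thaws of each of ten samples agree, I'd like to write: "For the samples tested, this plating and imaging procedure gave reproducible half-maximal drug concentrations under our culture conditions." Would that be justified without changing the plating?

My first concern is that imaging screens usually rely on cells staying attached, and these blasts won't attach reliably to uncoated wells. Attachment matters when liquid is removed or only a few fields are sampled. Here nothing is washed away, the spin brings cells to the focal plane, and whole wells are counted, so drifting towards a wall doesn't remove them from the count.

Could they be too crowded to separate? A well has about 10 square millimetres of floor, and 5,000 cells of 10 to 12 microns cover around 5% of it. That leaves room for several doublings. Local clumping could still add noise, but erratic counts would show up in the triplicates and repeat thaws.

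Primary blasts can also die after thawing without stroma or serum. High vehicle viability is a condition of the claim, though, and vehicle and full-kill wells, with both plateaus, establish a usable response range. With over 90% blasts, other cells are unlikely to drive the curves.

Evaporation over four days could affect edge wells, but randomization stops position from consistently tracking dose. Agreement between independent thaws then tests the remaining variation directly.

Serum-free medium, cytokines and drug adsorption to plastic could all shift the half-maximal concentrations, and these might differ in marrow. That would matter if I were claiming intrinsic potency or clinical prediction. My sentence claims only reproducibility, for these samples, with this procedure and these conditions, and a consistent shift doesn't undermine it.

If the stated criteria are met, the sentence is justified. I'll keep the plating as planned.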